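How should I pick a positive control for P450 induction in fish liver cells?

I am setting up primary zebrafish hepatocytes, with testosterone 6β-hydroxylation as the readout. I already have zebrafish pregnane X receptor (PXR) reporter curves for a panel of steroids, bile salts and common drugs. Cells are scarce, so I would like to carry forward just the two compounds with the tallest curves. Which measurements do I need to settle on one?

Use the reporter curves to set each compound's concentration range, and let the hepatocytes decide which induces most. The reporter roughly predicts where induction occurs, but it can misrank the maxima, so keeping only the tallest curves could discard your best control.

Include phenobarbital, even though zebrafish lack the constitutive androstane receptor. At millimolar concentrations it can give about twice the activity of androstanol, which looks better in the reporter. Take it to about 3 mM, because stopping at 100 μM misses most of its effect.

Expose cells for 48 hours to a series bracketing each reporter half-maximal concentration (EC50), with vehicle controls and a viability check. Then fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration and n is the Hill slope. Choose your control by its hepatocyte maximum at tolerated doses.

Steroids and bile salts may disappoint because hepatocytes clear them. The evidence is thin and that explanation is untested, so check any weak inducer by measuring how much parent compound remains in the medium.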